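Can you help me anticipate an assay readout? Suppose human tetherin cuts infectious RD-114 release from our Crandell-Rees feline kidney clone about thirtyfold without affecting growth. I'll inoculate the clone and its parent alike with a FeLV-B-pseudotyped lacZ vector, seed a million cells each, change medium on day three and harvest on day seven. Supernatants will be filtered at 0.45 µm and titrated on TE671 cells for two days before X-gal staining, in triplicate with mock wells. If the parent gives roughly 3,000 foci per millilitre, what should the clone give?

The lacZ vector is replication-defective, so it can leave these cells only by being packaged by their endogenous RD-114. This makes it a marker rescue assay, with blue foci reporting infectious RD-114 release. The FeLV-B envelope simply delivers the marker, and because tetherin acts at release, both lines should be transduced about equally.

Leftover inoculum could in principle add foci to both samples and compress the difference. However, retroviral infectivity at 37 °C has a half-life of roughly several hours, and you change the medium on day three and wait four more days. Carryover should be negligible. Growth is matched, and particles carrying lacZ are tethered just like those carrying the viral genome.

The clone should therefore give roughly 100 foci per millilitre, about thirtyfold below the parent, with mock wells blank. That is only about ten foci per 100 µl, so count the clone from undiluted or lightly diluted supernatant and expect some scatter among the triplicates.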